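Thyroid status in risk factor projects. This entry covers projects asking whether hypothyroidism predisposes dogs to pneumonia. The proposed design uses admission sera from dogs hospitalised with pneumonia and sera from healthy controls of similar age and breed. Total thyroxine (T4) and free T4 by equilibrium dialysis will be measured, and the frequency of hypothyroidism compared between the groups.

Most people would first count every dog with two low values as hypothyroid. However, acutely ill dogs with normal thyroids can show that pattern, so a consequence of pneumonia could pass for its cause.

1. Classify cases after recovery, because admission values can create a false association. Resampling two to four weeks after discharge is practical, though no interval is known to be best.
2. Invite dogs back whatever their free T4 showed, since selective follow-up distorts the error rate.
3. Request the laboratory's figures for sick dogs with low total T4 that later proved free of hypothyroidism. Performance varies between laboratories, and figures that include dogs with normal total T4 overstate it.
4. If none exist, tally admission results from about 20 such dogs. Meanwhile, quote the full reported range of roughly 40% to 97% testing normal, since you cannot yet place your laboratory within it.
5. List dogs with low results and no recovery sample as unclassified, so readers can see what is missing. Base the main comparison on status after recovery.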